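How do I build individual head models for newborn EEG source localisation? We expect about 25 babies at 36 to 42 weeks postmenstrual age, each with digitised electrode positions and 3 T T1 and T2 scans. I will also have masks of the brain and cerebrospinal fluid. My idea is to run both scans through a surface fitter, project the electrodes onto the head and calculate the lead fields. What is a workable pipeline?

The step I would change is the scalp extraction. Electrodes are projected onto that surface, so a local error misplaces an electrode and alters the tissue thickness beneath it.

In newborns, a fitter given both contrasts can have over twice the 95th-percentile error of one given T1, measured against T1 tracings, while the means look similar. Why is not known. T1-only fitting can still leave large misses, and thresholding can shrink the worst to roughly a third for a slightly higher mean.

1. Set aside scans where the scalp is cut off or deformed by movement or haematoma.
2. Align the images and masks. Keep using T2 for brain tissue segmentation.
3. For every candidate T1 threshold, compute w0 × w1 × (m0 − m1)². Each w is the share of voxels on one side, and each m is their average intensity. Apply the threshold with the greatest value.
4. Fill the boundary in all three planes to make a solid head.
5. Compare it with a T1-only fit, watching for dim regions and bright objects touching the skin. Thresholding's advantage is known for Betsurf on one 3 T protocol, so your setup deserves this check.
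6. Subtract the brain and cerebrospinal fluid mask to obtain the outer layer.
7. Mesh the compartments, assign neonatal conductivities, register the electrodes and compute the lead fields.

That outer layer merges skull with scalp and has no fontanels. This matters particularly for EEG, because fontanels conduct differently from bone, so report the limitation.

If you still want T2 in the scalp fit, try all three methods on three or four babies spanning your ages. Wherever the surfaces are more than 1 mm apart, trace a few slices on each contrast. T2 must help against both tracings. If the winner follows the contrast traced, investigate reference bias or misalignment first. Until T2 passes that test, put your electrodes on the thresholded T1 scalp.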